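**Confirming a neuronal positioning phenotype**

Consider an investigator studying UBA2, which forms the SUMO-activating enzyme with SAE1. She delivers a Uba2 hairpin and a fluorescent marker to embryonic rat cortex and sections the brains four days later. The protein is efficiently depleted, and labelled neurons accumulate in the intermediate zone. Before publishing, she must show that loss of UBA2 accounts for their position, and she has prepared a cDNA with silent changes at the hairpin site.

When the target belongs to an obligate complex, the rescue should include a condition that supplies its partner as well. Added UBA2 is useful only if it finds SAE1, and an intact Sae1 gene does not guarantee a free supply. Failure of the cDNA alone therefore cannot establish that the hairpin acts off-target.

Begin by expressing UBA2 with and without SAE1 and comparing soluble and total protein. Improvement with SAE1 warns that UBA2 alone may not suffice. Next, electroporate five groups: non-targeting control, hairpin with empty vector, hairpin with resistant UBA2, hairpin with SAE1, and hairpin with both. Drive the cDNAs in the same cells at the same stage, and find the smallest UBA2 dose that rescues completely with SAE1 present. Check separately that SAE1 and the pair do not disturb normal neurons.

Positioning that recovers only with both subunits indicates a specific, partner-dependent effect, especially if Sae1 knockdown gives a similar defect. Direct evidence in neurons is sparse, and some subunits will rescue unaided. The single-subunit groups reveal which case applies.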